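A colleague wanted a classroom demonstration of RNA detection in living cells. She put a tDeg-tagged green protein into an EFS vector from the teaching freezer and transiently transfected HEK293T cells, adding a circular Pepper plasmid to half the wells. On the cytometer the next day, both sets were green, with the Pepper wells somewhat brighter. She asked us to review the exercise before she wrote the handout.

Two green populations arise when reporter is made faster than cells can degrade it, the likely explanation here. Darkness requires a window of expression that even EFS can overshoot. She should try UbC and miniCMV, each with and without comparable Pepper, and divide mean fluorescence with Pepper by that without. Rough expectations are tenfold for UbC, sixfold for the weaker miniCMV and twofold for EFS. Evidence is limited, so she should check under classroom conditions and keep the best ratio that combines a nearly dark control with usable signal.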